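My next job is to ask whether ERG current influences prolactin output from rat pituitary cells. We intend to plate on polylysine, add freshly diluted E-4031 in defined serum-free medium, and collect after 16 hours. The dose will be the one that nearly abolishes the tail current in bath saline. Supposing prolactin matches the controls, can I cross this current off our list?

That inference needs the inhibition seen in one setting to carry over to another where nobody has measured it. Active drug can dwindle when its surroundings change, and then a lack of response says little about the target.

If E-4031 weakens between bath saline and our defined medium, any prolactin difference will shrink, and I might discard a real regulator. Such losses can occur with a channel blocker within minutes, even without serum, so fresh dilution is no assurance. Binding and degradation are only candidate explanations, and I can't assume this particular drug and medium behave that way.

To find out, I'll measure block using drug that has sat in our medium. I'll span the usual dose to about thirty times it, sampling after 15 minutes at 37°C and after 16 hours on cells. Those samples go onto voltage-clamped cells alongside fresh saline dilutions and drug-free medium. If the usual dose still blocks strongly, it stays. If not, the prolactin series must climb to one that does. Until I have a null at such a dose, the current remains on the list.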